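Water spreads perfectly flat on a hydrogel implant thickly coated with water-attracting polymer, yet that implant can scar more than a bare one. From my reading, unchecked chain growth roughens the surface, which is probably why very short chains do better. I take from this that a reaction can overshoot while its easiest readout still looks excellent.

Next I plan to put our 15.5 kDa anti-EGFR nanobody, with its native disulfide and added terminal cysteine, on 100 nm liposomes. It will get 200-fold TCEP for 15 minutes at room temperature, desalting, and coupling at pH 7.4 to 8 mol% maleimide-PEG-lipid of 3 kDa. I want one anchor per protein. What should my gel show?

I have picked generous settings twice without trying anything milder. Once the intended reaction is finished, extra drive can only feed other reactions. My version of excess chain growth would be TCEP opening the buried disulfide, leaving three thiols for a crowded surface to catch. Coupling efficiency would flatter me, as wetting flatters the coating. So I should expect little free protein, but quite possibly a strong band near 25 kDa instead of 18.5. That fits three lipids, although a gel can't prove the count.

I can't rely on burial to protect that bond. I'll cut the reduction to 5 minutes, desalt immediately, and use 4 mol% maleimide-lipid with 4 mol% methoxy-PEG-lipid. Beside a sample made the original way, this should show more 18.5 kDa product, with coupling still nearly complete.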